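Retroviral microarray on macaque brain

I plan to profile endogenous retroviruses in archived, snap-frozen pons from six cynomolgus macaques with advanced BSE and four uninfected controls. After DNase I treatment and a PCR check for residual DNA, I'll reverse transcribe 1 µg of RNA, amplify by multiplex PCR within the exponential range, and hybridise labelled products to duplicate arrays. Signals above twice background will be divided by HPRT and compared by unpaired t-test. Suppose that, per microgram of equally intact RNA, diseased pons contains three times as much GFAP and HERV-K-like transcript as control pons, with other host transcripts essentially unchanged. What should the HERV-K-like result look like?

A HERV-K-like transcript in the pons is exposed to ribonucleases between death and freezing, lies essentially unchanged while frozen, and is briefly vulnerable again until extraction denatures those enzymes. Unequal decay could distort the comparison, but the RNA here is equally intact. The transcript therefore reaches the DNase step three times as abundant in diseased samples. Digestion, verified by PCR, removes the many genomic proviral copies that could otherwise be mistaken for it.

It is then copied into cDNA alongside HPRT, whose abundance could in principle change as neurons die and astrocytes react. To erase the difference, HPRT would itself have to triple per microgram of RNA. Host transcripts other than GFAP are essentially unchanged, so the denominator is stable. Even a rough 20% shift either way would leave a ratio of 2.5 to 3.75.

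During PCR, each retroviral cDNA is copied with similar efficiency in both groups, and stopping in the exponential range preserves the threefold lead. Its labelled descendants then find their probes, where background or partial saturation could compress the difference. Erasing it would take spots that are nearly saturated or barely detectable, and nothing here suggests either. Control spots below the twice-background threshold would make the fold change hard to quantify, but the direction would remain.

The HPRT-normalised HERV-K-like signal should be roughly three times as high in BSE pons as in control pons, perhaps somewhat less through array compression. With modest variation between animals, six versus four should give a significant t-test. This would be a real increase per unit of tissue RNA, although the parallel rise in GFAP leaves open whether it reflects induction within cells or a larger contribution from reactive astrocytes.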